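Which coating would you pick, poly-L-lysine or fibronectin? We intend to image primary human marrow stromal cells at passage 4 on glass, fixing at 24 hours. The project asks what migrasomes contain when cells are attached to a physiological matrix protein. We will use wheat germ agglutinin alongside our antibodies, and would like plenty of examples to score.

This resembles a choice where the familiar route to a product distracts from a more productive one. That matters when yield decides and the conditions are free to change. These cells make migrasomes by edge retraction as well as by crawling, and poly-L-lysine gives more per cell at 24 hours, probably through stronger anchoring. Someone who only wanted numbers would lose by defaulting to a migration coating.

Your question, however, is about cells on a physiological matrix. Poly-L-lysine is a synthetic polymer, so extra migrasomes on it would not answer that question.

Use fibronectin at 5 µg/cm². Space the cells so that their networks stay separate, and fix with paraformaldehyde at 24 hours as planned. Expect around a third to carry migrasomes, and look along the fibres, at branch points and at tips.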